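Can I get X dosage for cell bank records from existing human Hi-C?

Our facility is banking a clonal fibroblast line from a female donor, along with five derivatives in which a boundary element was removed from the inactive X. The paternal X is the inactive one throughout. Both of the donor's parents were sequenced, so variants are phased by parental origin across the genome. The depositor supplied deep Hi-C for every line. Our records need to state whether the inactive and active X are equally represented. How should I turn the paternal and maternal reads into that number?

Build the ratio from contacts between different chromosomes (trans), and leave out contacts within a chromosome (cis).

It is tempting to treat every Hi-C end as coverage. However, cis pairs can make the inactive X look more abundant than it is, possibly because its folding changes how many contacts are recovered. Autosomes cannot correct something specific to the X. Nor is the unedited line a safe reference, because the inflation can be greater after a structural edit. You could end up labeling a sound derivative as mosaic for an extra X.

For each line, start with deduplicated pairs having MAPQ ≥ 30 on both sides. Select those joining different chromosomes, making sure that maternal X to paternal X pairs are excluded. Assign an end only when it overlaps a phased variant itself, and turn off any option that copies the haplotype from its mate.

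Now tabulate paternal counts P and maternal counts M per chromosome. Look through P/M for all 22 autosomes and set aside obvious outliers, which may be aneuploid even in the unedited line. Summing over the remaining autosomes, calculate:

inactive/active = [P(X)/M(X)] / [ΣP/ΣM]

The denominator handles general allelic mapping bias. Apply it to the individual autosomes as well, and use their spread to decide whether the X really differs from 1. A duplicated inactive X should give around 2, a duplicated active X around 0.5, and a missing inactive X around 0, with subpopulations giving intermediate values.

As a diagnostic, also compute the ratio from all pairs, from cis alone, and from cis at separations of 20 kb or more. If only those versions are elevated, suspect contact recovery.

The support for this comes from a little mouse DNase Hi-C work, so verify it in your human lines with genomic DNA allele ratios. Trans counts may respond to compaction or position, and they are untested for low-level mosaicism. For the records, get absolute counts by karyotyping, since 2:2 also gives 1, and confirm inactivation by XIST RNA FISH.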